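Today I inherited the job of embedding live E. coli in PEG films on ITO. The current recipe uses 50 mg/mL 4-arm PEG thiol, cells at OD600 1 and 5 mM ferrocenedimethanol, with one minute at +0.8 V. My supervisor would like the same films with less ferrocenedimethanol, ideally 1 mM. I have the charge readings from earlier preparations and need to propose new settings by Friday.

My first instinct is to run until I reach the old charge, but that assumes the same share of oxidant makes crosslinks at either concentration. My cells probably consume some of it. Qualitatively, crosslinking rate follows oxidant supply minus competing consumption, and if that difference is almost zero, extra seconds buy almost nothing. I should expect little gel below about 2 mM, even at OD600 1.

So concentration has to be settled first. I will try 0.5, 1, 2, 3 and 5 mM for 10–120 s with the bacteria included, always waiting equally long after loading. I will tag about 0.1% of the PEG fluorescently, rinse, and take confocal stacks. Each concentration gets its own plots of thickness and cell count against Q = ∫I dt. Wherever charge climbs without film growth, I need more mediator. Since the role of the cells is an inference, I can check it by swapping in similarly sized inert beads.

I will propose keeping 5 mM until a lower concentration proves safely above the threshold.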